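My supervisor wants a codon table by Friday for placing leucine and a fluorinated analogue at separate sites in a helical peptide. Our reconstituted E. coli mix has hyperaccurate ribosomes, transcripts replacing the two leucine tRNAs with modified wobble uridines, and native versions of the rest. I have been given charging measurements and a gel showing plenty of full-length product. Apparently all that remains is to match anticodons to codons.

A full-length band looks the same whichever tRNA won each codon, and winning depends on competitive strength as well as pairing. Our native tRNAs could invade the weaker transcripts' codons, especially those ending in A. Hyperaccurate ribosomes block anticodon G opposite that A, yet still accept C. So I will keep the ribosomes and switch every leucine isoacceptor to a transcript.

Before writing the table, I will charge each with a different leucine isotopologue and confirm equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry. One reporter per codon will run with about 5 µM of each tRNA for 30 minutes at 37 °C, without free leucine or its synthetase. After subtracting natural isotope overlap within four daltons, I will express each peak as a fraction of all competitors' peaks. The dominant reader gets the codon, subject to a mass check on a combined template.

Evidence for clean splitting is limited, so I will retest with the fluorinated residue at 10–15 µM per tRNA, increasing any outcompeted one toward 30 µM.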